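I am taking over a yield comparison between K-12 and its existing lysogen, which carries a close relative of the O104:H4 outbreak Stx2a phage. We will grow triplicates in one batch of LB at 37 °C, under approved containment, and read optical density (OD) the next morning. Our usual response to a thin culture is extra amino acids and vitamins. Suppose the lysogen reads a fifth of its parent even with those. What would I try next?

Supplementing assumes that the missing cells were never made, and a single late measurement cannot establish that. A population that grows well and then partly destroys itself can finish at the same level as one that starves. Wherever cells harbour a latent lethal element, both histories are possible.

This strain has such an element in its prophage, and nobody will be watching overnight. I would underestimate how much it had grown, and could spend weeks hunting for a nutritional requirement that doesn't exist.

K-12 lysogens of the outbreak phage and its close kin can grow normally in LB, then drop early in stationary phase to around 10-30% of the parent's final OD. A fifth would fit. Induction without any added inducer is the likely cause, although its trigger is unknown. The phage's identity matters, since uninduced 933W lysogens can release none detectable.

So my next run will follow OD for all 24 hours, with and without supplements. For each medium I will run qPCR on the exponential starter and final whole culture, taking ΔCt as phage Ct minus chromosomal Ct. Subtracting the starter's ΔCt from the final one gives ΔΔCt, and the copy increase is 2^(−ΔΔCt). A peak and decline with a large increase would support induction. I will return to metabolism if the curve simply levels off low and the ratio stays flat.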